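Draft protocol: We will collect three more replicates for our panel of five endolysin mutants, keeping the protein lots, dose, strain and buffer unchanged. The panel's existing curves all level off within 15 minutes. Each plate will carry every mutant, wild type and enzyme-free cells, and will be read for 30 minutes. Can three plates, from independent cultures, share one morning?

Comments: Differences between cultures would be the usual concern, but every plate has its own wild-type reference.

Brief runs on altered enzymes also invite the question of whether stragglers will be counted as failures. That happens when the cutoff precedes the slowest response. Some endolysin mutants lag beyond an hour before lysing well, so an unfamiliar panel needs at least three hours.

Here the slowest member's finishing time is already known under identical conditions, and the run allows twice that. The schedule can stand.

1. Start each suspension near an optical density of 0.6.
2. Read the three plates in succession, for 30 minutes each.
3. Correct for control decay, and compare maximal lysis rates with wild type on the same plate.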